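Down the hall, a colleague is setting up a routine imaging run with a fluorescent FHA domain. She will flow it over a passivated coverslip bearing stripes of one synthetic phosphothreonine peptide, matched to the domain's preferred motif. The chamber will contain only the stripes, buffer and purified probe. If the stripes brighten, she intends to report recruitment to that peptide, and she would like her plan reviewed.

Her reading is sound. Naming a target from its motif becomes unsafe in living cells, where several phosphoproteins differ in abundance, accessibility and surfaces outside the motif. In pneumococcus, for example, an FHA sensor depends on one substrate and does not follow a transplanted motif to another. Her chamber offers a single short peptide, with no rival substrate, additional protein surface or bridging partner, so there is no target to disentangle. She should subtract the background between stripes and report the remaining fluorescence as recruitment to that peptide.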